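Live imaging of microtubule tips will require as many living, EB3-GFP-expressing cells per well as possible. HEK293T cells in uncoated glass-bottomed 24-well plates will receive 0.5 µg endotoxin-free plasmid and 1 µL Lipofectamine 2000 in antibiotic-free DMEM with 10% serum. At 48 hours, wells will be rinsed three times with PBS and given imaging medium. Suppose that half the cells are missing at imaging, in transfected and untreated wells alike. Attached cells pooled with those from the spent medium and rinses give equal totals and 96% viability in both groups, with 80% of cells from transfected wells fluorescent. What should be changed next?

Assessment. The quantity to be raised is the number of living, fluorescent cells still on the glass at imaging, which depends on survival, growth, expression and attachment. Lipid or EB3-GFP toxicity would be a natural suspect, but untreated wells lose just as many cells, and the pooled totals and 96% viability match between groups. Cells that had disintegrated would escape a viability count, yet they would also lower the transfected total. Reducing the DNA or Lipofectamine would therefore put expression at risk without recovering anything.

The 80% fluorescence needs a closer look because it describes attached and detached cells together. If expressing cells came away more readily, the fraction left for imaging would be lower. However, even if every lost cell were fluorescent, 60% of the remaining half would still be positive, and equal losses from untreated wells argue against such a bias. Perfect transfection would probably add only a quarter to the usable number, whereas full retention could double it.

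That leaves attachment. The missing cells turn up alive in the spent medium and rinses, so they grew and then came off. HEK293T cells grip bare glass weakly, and three rinses apply repeated shear while, if the PBS lacks calcium and magnesium, also weakening their adhesion. Pooling hides whether they lifted during culture or during washing, but a more adhesive surface helps in either case, so separating those fractions would not alter the decision. Nor does EB3 imaging require thorough washing, since a little residual growth medium adds only modest background.

The next run should use glass coated with poly-D-lysine, with the transfection conditions unchanged. The coating should be rinsed well before seeding, because free polymer can harm cells, and the three PBS rinses should give way to one slow exchange into warm imaging medium down the wall of the well. Detachment is very likely the cause, and these changes should retain most of the missing cells, although some loss may persist.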